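**Mapping domains needed between cells**

A reporter assay is meant to show which mutants of the cancer protein EWS/FLI can still switch genes on. A mutant can seem almost dead on an isolated DNA repeat, yet work on the natural promoter containing that repeat, possibly because nearby factors assist it.

Testing purified proteins singly is meant to identify an antibody's target. However, a small antibody that recognises the paired histones H2A and H2B leaves both single-protein lanes blank. It detects them loaded together, probably because they reunite on the blot.

Both tests remove company that an interaction may depend on, and both can reject something real.

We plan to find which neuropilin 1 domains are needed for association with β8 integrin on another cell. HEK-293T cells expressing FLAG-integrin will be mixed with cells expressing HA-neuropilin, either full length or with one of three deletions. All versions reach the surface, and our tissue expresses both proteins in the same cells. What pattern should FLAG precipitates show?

The integrin-only cell is a reduced setting, like the bare repeat or lone histone, and what it lacks is neuropilin of its own. Expect blank lanes even for full-length protein, making dispensable domains indistinguishable from essential ones.

Unlike histones, these components can't just be pooled, because location matters. Qualitative evidence for this pair shows that β8 detectably recovers a neighbour's neuropilin only when the bait cell is also transfected with it.

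1. Give all bait cells integrin plus full-length Myc-neuropilin. Put HA versions only in neighbours.
2. Mix about 24 hours after transfection, and culture for 48 hours.
3. Include no-bait and empty-neighbour controls, and populations combined only after lysis.
4. Precipitate FLAG and blot for HA, the only tag that reports capture from another cell.
5. Once full-length signal exceeds the controls, compare deletions by HA per recovered bait, at similar expression.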